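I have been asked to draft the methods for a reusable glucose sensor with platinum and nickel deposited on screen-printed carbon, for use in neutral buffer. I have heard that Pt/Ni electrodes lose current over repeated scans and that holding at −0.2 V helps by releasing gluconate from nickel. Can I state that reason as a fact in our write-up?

I cannot. Gluconate release is possible, but the hold might instead reset the nickel oxide or local pH. The loss and the hold's benefit are known for nickel-rich laser-made nanofiber electrodes, so our design needs checking. On replicate conditioned electrodes, I'll repeat a high standard in fresh drops, comparing raw currents after 60 s at open circuit, −0.4, −0.2 and 0 V versus Ag/AgCl. I'll keep whichever drifts least, omitting the hold if open circuit matches it and trying a brief anodic pulse if everything drifts. My draft will call gluconate release one possible explanation.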